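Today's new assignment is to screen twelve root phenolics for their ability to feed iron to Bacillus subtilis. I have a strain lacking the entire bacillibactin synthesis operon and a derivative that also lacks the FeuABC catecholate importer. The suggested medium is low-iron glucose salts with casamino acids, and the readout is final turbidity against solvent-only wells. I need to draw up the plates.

Those solvent wells may already contain an iron carrier, since casamino acids can include catechol-like material. That would lift the parent's baseline and conceal useful phenolics. The evidence comes from staphylococci, so I need to check whether Bacillus responds.

My first plate will hold both strains, washed, with casamino acids present or absent and 20 µM FeCl₃ present or absent. If the hydrolysate favors the parent and iron evens things out, I'll confirm by restoring feuABC. I'll screen in plain glucose salts if iron-replete growth suffices, and otherwise validate a purified amino acid supplement.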